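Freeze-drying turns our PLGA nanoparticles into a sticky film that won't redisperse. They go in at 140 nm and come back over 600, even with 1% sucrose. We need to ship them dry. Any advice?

Raise the sugar first: I'd try 10% w/v trehalose or sucrose, since 1% is often too little to keep particles apart during freezing. The sticky film also suggests that the cake is collapsing or staying wet, so change the cycle at the same time.

1. Add enough protectant. Compare 5% and 10% of each sugar at about 5 to 10 mg/mL particles, filling vials no more than 1 cm deep. Trehalose is the better bet for shipping because it tolerates warmth better when dry.
2. Keep the product cold while the ice sublimes. Sucrose collapses near minus 32 °C, and trehalose only slightly higher. Freeze at minus 45 °C for two hours, then dry at 50 to 75 mTorr with the shelf near minus 35 °C until the ice is gone, often 36 to 48 hours. Ramp slowly to 20 °C and hold for six hours or more. On a manifold dryer, prefreeze shallow fills at minus 80 °C and get them under vacuum immediately.
3. Remove residual solvent. It softens PLGA and encourages fusion, so extend evaporation and wash before adding sugar. If washing strips the stabilizer, add back 0.1 to 0.5% PVA or poloxamer 188.

Before committing to another run, freeze and thaw an aliquot of each formulation, including your current one, and measure size. Growth after thawing means you need more protectant or stabilizer. If size holds until drying, work on the cycle, particularly if the cake looks shrunken or glossy.

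Reconstitute with the original volume of water, wait five minutes and swirl. Aim for a size within about 20% of the original and a PDI below 0.2. A 10% sugar formulation is already roughly isotonic.

Stopper under dry nitrogen if possible, and ship in a foil pouch with desiccant and cold packs, because moisture can turn a good cake sticky again. If collapse persists, try 5 to 10% hydroxypropyl beta cyclodextrin, which tolerates considerably warmer drying.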